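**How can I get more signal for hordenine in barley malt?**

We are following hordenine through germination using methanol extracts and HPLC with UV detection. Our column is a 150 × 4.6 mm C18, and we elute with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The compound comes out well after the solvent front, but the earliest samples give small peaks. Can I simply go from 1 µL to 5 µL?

Change the sample solvent before turning up the volume. Five microliters sounds harmless against a void volume near 1.5 mL, but protonated hordenine gets much of its retention from hexafluorophosphate. With this chaotropic counterion at only 5 mM, even your present methanol injection may give irregular shapes from one run to the next. Good retention does not rule that out.

Gently evaporate the extracts and redissolve them in mobile phase, checking recovery with a spiked sample. Prepare the calibrants in the same liquid. Also bring the aqueous salt concentration to 20 mM, but do not assume that this makes 5 µL of methanol safe. If elution becomes slow, warm the column or add acetonitrile. Keeping your current solvent and salt would mean trying 0.5 µL, which costs signal.

The behavior is known mainly from nicotine, so verify it for malt. Overlay roughly six 5 µL injections of your most concentrated preparation and examine tailing, width and shoulders as well as area. If they vary, inject the same mass in different volumes to help separate injection effects from overload.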